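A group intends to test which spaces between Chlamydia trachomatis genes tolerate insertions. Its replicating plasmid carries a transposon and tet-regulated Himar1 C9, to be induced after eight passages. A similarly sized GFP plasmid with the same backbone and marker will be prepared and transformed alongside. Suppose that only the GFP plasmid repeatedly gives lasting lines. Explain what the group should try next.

Model answer: Poor transformation technique is the usual suspect, but the matched plasmid shows that delivery and selection work.

What distinguishes the failing construct is a potent, potentially destructive activity that must lie dormant while a few cells become many. Genetic switches generally allow some expression, and the more effective the product, the less is needed to cause harm. Thus yeast carrying a powerful growth-inhibiting enzyme can grow badly even on the sugar that represses its gene, probably because repression is incomplete.

C9 is the powerful enzyme here, and the donor plasmid and essential genes are its vulnerable targets. Transposition before induction probably eliminates the founders or their descendants, although this cause is inferred. The group could wrongly decide that Himar1 is unusable in Chlamydia.

It should instead seek the most active transposase that can be propagated for all eight passages. C9 is worth trying first where a temperature-sensitive donor needs only brief expansion, but Chlamydia calls for E137K without the Q131R substitution. The group should place this under both tet and theophylline riboswitch control and confirm stability beside empty vector under selection. It should then compare induced with uninduced DNA, pooling independent inductions until unique chromosomal sites stop increasing at adequate read depth.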